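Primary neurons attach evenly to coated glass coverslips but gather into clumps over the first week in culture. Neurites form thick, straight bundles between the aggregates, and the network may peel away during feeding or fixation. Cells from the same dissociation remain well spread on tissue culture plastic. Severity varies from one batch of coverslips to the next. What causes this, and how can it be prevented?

The likeliest cause is poor attachment of the coating to the glass. Manufacturing residues and surface chemistry vary between lots, so polylysine may support initial attachment but fail as neurites develop tension. Neurons then pull together, bundle their processes and lift as a sheet. Good growth on plastic largely clears the cells and medium.

Clean coverslips in concentrated nitric acid overnight in a fume hood, or in 1 M HCl at 50 to 60°C for at least four hours. Rinse extensively in ultrapure water, keeping them separated, and sterilise with dry heat. Plasma cleaning just before coating is a good alternative.

Coat overnight with 0.1 to 1 mg/mL high molecular weight poly-D-lysine in 0.1 M borate buffer, pH 8.5, then rinse three times with sterile water. The D form resists proteolysis, another cause of gradual coating failure. Feed by gentle half changes and add fixative down the well wall.

To confirm the cause, plate one dissociation on good and bad lots, with and without cleaning, and compare at day seven. If all clump, replace the polylysine or try polyethyleneimine. Once a glass lot works, buy plenty of it.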